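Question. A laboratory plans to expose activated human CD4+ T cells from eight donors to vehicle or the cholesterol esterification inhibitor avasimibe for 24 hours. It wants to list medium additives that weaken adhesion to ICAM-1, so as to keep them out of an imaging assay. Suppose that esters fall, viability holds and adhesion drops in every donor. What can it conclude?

Model answer. One inhibitor and a membrane-dependent readout invite a mistaken attribution, since a drug may act through something besides its advertised target. Indeed, avasimibe also suppresses glucosylceramide synthase in these cells, raising membrane ceramide and lowering hexosylceramide. A claim about esterification would require measuring both, and comparing synthase-sparing pactimibe with a selective synthase inhibitor such as eliglustat.

That error, however, requires a claim about which enzyme is responsible. This laboratory asks only whether the additive weakens adhesion. The sphingolipid changes may well occur, and might even explain the result, but they would still be effects of adding avasimibe.

The paired vehicle comparison is sufficient. Conclude that avasimibe reduces adhesion at this dose and duration, and put it on the list.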